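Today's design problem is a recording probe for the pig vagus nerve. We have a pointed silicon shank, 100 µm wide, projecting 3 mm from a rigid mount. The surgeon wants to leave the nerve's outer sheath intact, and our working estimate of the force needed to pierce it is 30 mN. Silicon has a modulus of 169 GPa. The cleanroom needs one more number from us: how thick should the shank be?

Picture pressing a needle against a wet, loose cable. The point may slide off, or it may catch and roll the cable aside. Either way, the tip moves sideways. Yet the customary buckling calculation, with an effective length factor K of 0.7, assumes that it stays put. On a nerve, we start from a fixed base and a free tip, so K is 2.

Set the buckling load equal to the puncture force F, and you get t = [12F(KL)²/(π²Ew)]^(1/3), for length L, modulus E and width w. Our shank needs about 43 µm. Assuming a pinned tip would have given 21 µm, with one eighth of the bending stiffness. That is why a shank can look safe severalfold and still buckle.

Notice that we have no safety margin yet. Thicker shanks need more force, so update F, solve again, and only then allow for scatter and fabrication error. We are also extrapolating from sparse evidence in ganglia. Check on fresh nerve with force recording and video, because a flat, clamped phantom can hide the sliding.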